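If a message arrives, was the usual road open? Plant biologists track a mobile RNA by the bleaching it causes around leaf veins. Mutants with faulty channels between cells can still bleach, probably because the RNA also travels in sap and through less affected channels. Evidence of arrival says little about the road taken.

Consider a problem in sugar biology.

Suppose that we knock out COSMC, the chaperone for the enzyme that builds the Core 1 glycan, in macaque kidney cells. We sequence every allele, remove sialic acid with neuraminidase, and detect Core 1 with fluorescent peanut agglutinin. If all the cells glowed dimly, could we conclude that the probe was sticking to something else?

Again one road is closed and only arrival is scored. COSMC is the damaged channel and the glow is the bleaching, so blaming the probe could conceal a detour and exaggerate the loss.

Human cells seem to have such a detour. Complete knockouts can stain weakly, probably because the supposed pseudogene COSMC2 helps the enzyme make a little real Core 1. Whether macaque cells do likewise needs testing. Knock out the enzyme itself, C1GALT1, and compare both mutants by flow cytometry. Equal signals would support background, whereas brighter COSMC mutants would point to surviving Core 1. Without that comparison, claim only a strong reduction.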